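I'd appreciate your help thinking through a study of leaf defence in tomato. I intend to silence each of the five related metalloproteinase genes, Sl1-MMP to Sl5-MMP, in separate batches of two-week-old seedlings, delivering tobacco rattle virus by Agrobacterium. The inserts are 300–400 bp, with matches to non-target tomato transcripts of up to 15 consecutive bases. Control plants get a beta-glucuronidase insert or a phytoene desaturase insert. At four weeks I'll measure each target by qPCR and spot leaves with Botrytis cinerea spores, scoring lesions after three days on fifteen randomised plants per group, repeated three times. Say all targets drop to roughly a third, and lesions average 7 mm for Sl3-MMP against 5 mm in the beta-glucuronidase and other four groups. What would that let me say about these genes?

Let's start with what else separates the Sl3-MMP plants from their comparators. Could the insert be silencing relatives too? Efficient silencing generally needs about 21 nucleotides of near-perfect pairing, and our longest off-target match is 15. Interrupted matches could have some effect, but substantial knockdown is unlikely. We also directly reduced each relative to a third without changing lesions, so incidental silencing of any one of them is a poor explanation. Measuring all five transcripts in the Sl3-MMP plants would cheaply check for combined knockdown.

Then we have the virus and Agrobacterium, which can both alter defence. Those effects should cancel, because the beta-glucuronidase plants receive both, and four other insert-bearing groups give the same 5 mm baseline. The bleached phytoene desaturase plants only show us that silencing is working.

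If the difference holds across the repeats, we can say that Sl3-MMP contributes to leaf resistance against Botrytis: reducing its transcript by about two thirds increases lesion diameter by 40%, roughly doubling the area. For the other four, we can say only that this degree of individual knockdown had no detectable effect, since residual expression or redundancy could hide a role.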